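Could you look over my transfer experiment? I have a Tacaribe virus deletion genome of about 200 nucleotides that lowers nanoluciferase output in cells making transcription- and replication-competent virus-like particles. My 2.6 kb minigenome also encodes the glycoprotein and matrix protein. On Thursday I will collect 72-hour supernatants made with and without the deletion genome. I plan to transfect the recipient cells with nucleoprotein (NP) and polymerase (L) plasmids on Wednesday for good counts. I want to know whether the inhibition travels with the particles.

Leave your main recipients untransfected on Wednesday. Extra NP and L raise the counts but can largely hide inhibition, even when less minigenome was packaged. Deletion genomes probably compete for these proteins, and a surplus would relieve that competition.

1. Confirm that halving NP and L in producers clearly lowers their signal.
2. Split each supernatant between untransfected cells and a secondary set given both plasmids. Read them 72 hours later.
3. Within each set, divide the signal with the deletion genome by the signal without it.
4. Check that the untransfected control clearly exceeds background from producers lacking L and falls when you dilute the supernatant.
5. Measure both genomes' RNA in the released particles.

If those controls pass, a ratio reproducibly below one in untransfected cells shows carryover, even if the supplemented ratio is near one. Distinguishing reduced delivery from continued competition requires another comparison with matched minigenome input.

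The evidence for masking is narrow, and lower helper doses are untested, so your paired sets will show whether it happens at your dose.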